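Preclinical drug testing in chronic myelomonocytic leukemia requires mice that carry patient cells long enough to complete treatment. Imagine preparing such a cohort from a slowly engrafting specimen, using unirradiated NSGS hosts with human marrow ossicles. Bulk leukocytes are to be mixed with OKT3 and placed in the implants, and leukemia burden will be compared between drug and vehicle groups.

Begin with intravenous delivery instead. With weak AML in these hosts, T cells often escape OKT3 after ossicle or bone injection and can cause graft-versus-host disease, while the intravenous route keeps them controlled. Other myeloid leukemias may behave similarly. Treat each million cells with 1 µg OKT3 for 15–30 minutes and inject without washing. Because the disease is different and laboratories report differing outcomes, first compare blood CD3 and ossicle engraftment in 3–5 mice per route. Plan the treatment cohort around tail-vein injection.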